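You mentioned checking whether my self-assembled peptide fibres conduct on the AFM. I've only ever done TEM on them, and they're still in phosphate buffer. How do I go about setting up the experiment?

I'd use conductive AFM on rinsed, dried fibres lying across the edge of a gold electrode on an insulator. You touch a fibre with a conductive tip and measure the current along it to the gold. Removing the phosphate matters most, because salt residue and moisture can mimic conduction.

- Start with plain imaging. Put 10–20 µL at your TEM dilution, without stain, on freshly cleaved mica for five minutes. Rinse gently three times with ultrapure water, dry with nitrogen and check in tapping mode that you have intact, separate fibres. If water breaks them up, try rinsing with about 10 mM ammonium acetate, which is volatile, then vacuum drying.
- Deposit the same way on glass or oxidised silicon with thin, sharply edged gold electrodes, roughly 20–30 nm thick. Connect the gold to the sample holder with silver paint and dry overnight in a desiccator.
- Choose a soft platinum-coated probe, around 0.2 N/m, and the most sensitive current amplifier. Confirm a linear response on bare gold at about 10 mV before and after measuring.
- Locate fibres in tapping or force-mapping mode, since contact scanning can sweep them away. Take stationary current-voltage sweeps at 1–5 nN, starting at ±0.5 V and extending to ±2 V if needed.
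- Measure several fibres at distances from about 100 nm to a few micrometres from the gold, ideally under dry nitrogen. Include the substrate beside each fibre and a buffer-only sample rinsed identically.

Convincing conduction is repeatable, absent from the controls and weaker with distance. Current that decays with time, shows strong hysteresis or rises sharply with humidity is probably ionic. Many peptide fibres are insulating, so seeing nothing above the noise is a plausible result.

If you can't get patterned electrodes, fibres on flat gold are easier to prepare, although that only measures through their thickness. In that geometry, leakage from tip to gold can mimic conduction at heights up to roughly 20 nm, even when dry. The limit is far lower on some setups, so check yours with insulating and conducting reference particles spanning your fibres' heights. Credit current to a fibre only where the tip sits high enough that the insulator reads as noise while the conductor still conducts. For currents too small to detect, try a dense mat on interdigitated electrodes with a sensitive source meter.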